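**Making a peptide–HLA-A2 control that T cells don't respond to**

The usual hotspot mutation, K66A, silences many HLA-A2-restricted T-cell receptors (TCRs), but not all. In single-chain trimers on CHO cells, it still activates a hepatitis B E183-specific cytotoxic T-cell line. An unchecked K66A "negative control" can therefore be an agonist.

V152E abolishes activation of that line, whereas R65A, E154K, Q155K, L156F, E161V and E166K all leave activity. V152E also silences an unrelated, HIV Gag-specific TCR. Lost TCR contact is one possible explanation, and altered peptide display is another.

On limited evidence from one trimer, K66A also gives lower surface expression despite the tethered peptide, possibly by weakening peptide binding.

**What to do**

1. Make V152E first, numbering from the start of the mature heavy chain. Test it in the trimer carrying your TCR's cognate peptide, because a nonstimulatory trimer cannot reveal loss of recognition.
2. Transiently express mutant and wild-type trimers, and stain for total surface HLA-A2. Match expression before interpreting silence.
3. Coculture with your T cells and measure CD107a, IFN-γ and TNF. Three hours works. Wild type should activate, while the mutant should resemble untransfected cells. If activity remains, screen other helix substitutions.
4. Confirm the loss of activation in stable clones.

**Silent alone does not mean inert**

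Do not substitute the CD8-binding mutant D227K/T228A. Its cognate trimer is silent alone, but activates the E183 line when abundant nonstimulatory HLA-A2 is on the same cell.

A nonstimulatory V152E trimer still enhances that line's response to a little agonist on the same cell. This effect, coagonism, needs CD8 binding to the nonstimulatory complex. Do not treat a V152E trimer as inert filler beside an agonist.

**Limits**

V152E's silencing is established for only two specificities, with HLA-A*02:01 trimers on CHO cells, judged by activation rather than binding. Its advantage over K66A rests on the E183 line alone. Silencing is not established for other TCRs, for untethered or soluble complexes, or for a cognate V152E trimer beside wild-type nonstimulatory HLA-A2.

Unless K66A is already known to silence your TCR, try V152E first. Accept either as a control only once it is silent with your own T cells, at matched expression, in the setting you will use.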